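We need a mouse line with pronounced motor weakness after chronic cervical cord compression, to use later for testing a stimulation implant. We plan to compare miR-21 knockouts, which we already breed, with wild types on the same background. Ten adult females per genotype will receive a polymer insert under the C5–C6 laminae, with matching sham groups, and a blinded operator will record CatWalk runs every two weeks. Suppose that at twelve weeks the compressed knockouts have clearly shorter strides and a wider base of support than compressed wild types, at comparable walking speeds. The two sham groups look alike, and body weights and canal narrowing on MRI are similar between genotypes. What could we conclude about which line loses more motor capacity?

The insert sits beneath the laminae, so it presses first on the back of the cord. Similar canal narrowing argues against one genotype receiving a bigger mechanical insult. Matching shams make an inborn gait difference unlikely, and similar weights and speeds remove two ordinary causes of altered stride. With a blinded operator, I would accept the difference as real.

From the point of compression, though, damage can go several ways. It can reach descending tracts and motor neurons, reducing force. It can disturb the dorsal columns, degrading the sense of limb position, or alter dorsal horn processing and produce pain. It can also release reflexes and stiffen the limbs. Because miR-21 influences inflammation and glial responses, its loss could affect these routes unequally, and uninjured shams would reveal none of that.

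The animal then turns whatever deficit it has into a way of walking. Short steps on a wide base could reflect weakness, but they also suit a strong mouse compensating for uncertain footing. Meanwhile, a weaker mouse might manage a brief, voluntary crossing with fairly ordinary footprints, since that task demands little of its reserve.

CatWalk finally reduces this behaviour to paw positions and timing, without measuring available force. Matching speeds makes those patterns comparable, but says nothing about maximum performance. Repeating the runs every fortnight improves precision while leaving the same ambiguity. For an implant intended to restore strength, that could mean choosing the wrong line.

Which of those routes could also fool a second motor test? Pain could, because any task that requires pressing or pulling with a sore paw measures willingness as well as ability. Guarding would also account for short, wide steps that appear only after compression. I cannot infer from these facts that the knockouts hurt more, but the design must be able to find out.

Swimming is useful here because water takes the weight off the paws. A mouse that walks badly because contact hurts should swim comparatively well, whereas a weak one should remain slow. Sensory testing then supplies the other half of the explanation.

My conclusion is that the line with greater motor loss is undetermined, and that the knockouts' gait may reflect pain. I would measure mechanical and thermal withdrawal responses in all four groups, and choose the line by its endpoint deficit in swimming speed and rotarod relative to shams. Because weakness can itself blunt withdrawal, I would also repeat CatWalk under a non-sedating analgesic, where recovery of stride would support guarding. I am confident that the present data cannot select the line, and the wild types could well prove weaker.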